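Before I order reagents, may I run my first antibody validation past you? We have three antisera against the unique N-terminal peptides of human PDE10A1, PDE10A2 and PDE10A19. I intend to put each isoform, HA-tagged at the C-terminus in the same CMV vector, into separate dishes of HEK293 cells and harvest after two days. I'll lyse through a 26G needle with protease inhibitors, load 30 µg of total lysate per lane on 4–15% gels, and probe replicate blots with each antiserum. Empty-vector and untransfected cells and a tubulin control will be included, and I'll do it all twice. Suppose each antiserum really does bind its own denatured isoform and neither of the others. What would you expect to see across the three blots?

Each isoform must be made, survive harvest and reach the membrane with its N-terminal epitope intact. At the first step, one construct, such as PDE10A2, might express poorly, leaving a blank lane that resembles antibody failure. However, all three share a strong CMV promoter, the same host and nearly all of their coding sequence. Different N-termini could change abundance severalfold, but losing a band from 30 µg of transfected HEK293 lysate would probably take a drop of tens of times or more. Nothing here suggests that. The C-terminal HA tag leaves the peptide epitopes free and allows a direct check of expression, which tubulin cannot provide.

At lysis, the isoforms can go to different places. PDE10A2 can be palmitoylated and associates with membranes, whereas PDE10A1 is largely cytosolic. Needle lysis without detergent followed by a hard spin could therefore leave much of PDE10A2 in a discarded pellet. The plan loads total lysate, though, so membrane fragments travel with the sample and SDS dissolves them. Protease inhibitors limit clipping, and proteins of this size resolve and transfer readily from a 4–15% gel.

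The expected result is a diagonal pattern across the three blots. Each antiserum should give a clear band at roughly 85–95 kDa in its own isoform's lane, with no corresponding band in the other two isoform lanes or in the empty-vector and untransfected controls. Any endogenous PDE10A should be faint or undetectable at that exposure, and tubulin should be similar throughout. Band strengths may differ, and crude sera may add background bands shared by all lanes. An anti-HA blot should show all three proteins at nearly the same size. That pattern would validate the antisera as isoform-specific for Western blotting of the expressed proteins.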